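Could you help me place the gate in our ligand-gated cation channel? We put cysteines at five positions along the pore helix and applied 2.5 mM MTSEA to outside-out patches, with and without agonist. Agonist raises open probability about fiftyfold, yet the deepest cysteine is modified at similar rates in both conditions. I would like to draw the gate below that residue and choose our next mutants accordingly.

Check the concentration dependence before placing the gate. Millimolar MTSEA can nearly saturate modification, apparently because a slow conformational step limits it, so similar rates need not mean similar accessibility.

Repeat both states at 0.1 mM, going lower until the rates respond. For each, fit the time constant against inverse concentration with a free intercept: τ = τmin(1 + K/C). Here τmin is the floor and K gives half the maximal rate. If your original time constants lie near τmin, they mainly report the slow step. Interpret the open/closed ratio only once it holds on further dilution, then compare it with the fiftyfold change in open probability.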